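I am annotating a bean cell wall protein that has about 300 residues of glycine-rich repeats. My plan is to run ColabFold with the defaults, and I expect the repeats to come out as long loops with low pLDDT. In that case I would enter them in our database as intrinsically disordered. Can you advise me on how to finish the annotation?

That label could mistake missing alignment for disorder. In silkworm fibroin's first repeat domain, MMseqs2 aligns almost nothing and gives coil, whereas Jackhmmer gives a consistent, low-confidence fold. Your protein needs its own check.

Count the aligned sequences across your repeats. If there are few, rerun them unmasked with Jackhmmer against UniRef90, small BFD and MGnify. Keep prediction settings identical, and compare depth and pLDDT per residue. A fold that appears with depth is only a hypothesis, while deeply covered coil may reflect real disorder. Withhold the label until you have made that check.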